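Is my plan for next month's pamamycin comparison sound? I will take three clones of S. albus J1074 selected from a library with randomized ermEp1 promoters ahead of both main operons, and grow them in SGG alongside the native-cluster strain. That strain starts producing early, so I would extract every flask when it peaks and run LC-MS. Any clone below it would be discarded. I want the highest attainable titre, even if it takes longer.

Your plan could discard a good producer. These replacements can delay pamamycin by roughly half a day and keep it accumulating for days after the parent peaks. The cause is unknown and the evidence covers few clones, so check yours.

Grow all four strains in triplicate from matched inocula. Measure each congener and biomass every 12 h from inoculation to 96 h, also sampling at 18 h, and extend cultures that are still rising. Keep your common harvest only if the curves match. Otherwise, first try harvesting each strain at its own optimum.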